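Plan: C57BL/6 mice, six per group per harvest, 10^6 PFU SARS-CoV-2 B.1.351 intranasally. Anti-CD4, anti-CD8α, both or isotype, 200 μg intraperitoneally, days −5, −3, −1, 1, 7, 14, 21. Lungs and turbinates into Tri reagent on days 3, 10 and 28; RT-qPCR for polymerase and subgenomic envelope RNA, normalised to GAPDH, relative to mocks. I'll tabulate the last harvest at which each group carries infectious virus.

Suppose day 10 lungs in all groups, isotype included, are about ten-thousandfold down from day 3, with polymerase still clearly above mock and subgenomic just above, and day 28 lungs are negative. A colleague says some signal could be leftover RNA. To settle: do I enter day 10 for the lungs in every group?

The column asks for infectious virus, but RT-qPCR counts short stretches of RNA, including those from neutralised particles and dead cells. Could leftovers account for the whole day 10 signal? They could. A ten-thousandfold fall leaves only 0.01% of the day 3 amount, and viral RNA commonly outlasts culturable virus by days or weeks. Subgenomic RNA is better evidence that replication occurred, but it also lingers in membrane-protected form, so a value just above mock fits either remnants or a little continuing infection. Seeing the same signal in the isotype group does not separate these possibilities.

Material in Tri reagent is inactivated and cannot be cultured. To measure infectivity, I need to freeze part of each lung and turbinate sample in medium at every harvest for plaque or TCID50 assays. Otherwise, the column must be renamed.

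So no, I will not enter day 10 for infectious virus. For the lungs in every group, the entry is "viral RNA last detected on day 10, negative on day 28; infectivity not measured."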